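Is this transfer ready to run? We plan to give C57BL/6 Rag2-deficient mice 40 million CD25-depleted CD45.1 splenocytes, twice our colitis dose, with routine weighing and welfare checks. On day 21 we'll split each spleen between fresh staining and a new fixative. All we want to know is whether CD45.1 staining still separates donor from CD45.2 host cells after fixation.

Best answer: Scaling up a blend of interacting cells always merits a thought, since headcount can change what the blend becomes even at constant composition. Yours is a case in point. At 40 million splenocytes, roughly 6 million conventional CD4 cells join B cells and residual CD25−Foxp3+ cells in re-establishing regulation, so the colitis expected at 20 million may well be missing.

For that to mislead you, though, your answer would have to depend on disease or on the balance of T cell subsets. You are comparing one stain on two halves of the same spleen. Donor lymphocytes carry CD45.1 whether they become effectors or regulators, and both halves will contain the same mixture, from a sick mouse or a well one.

Run it as written, and compare the separation in each fixed sample with its fresh partner.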